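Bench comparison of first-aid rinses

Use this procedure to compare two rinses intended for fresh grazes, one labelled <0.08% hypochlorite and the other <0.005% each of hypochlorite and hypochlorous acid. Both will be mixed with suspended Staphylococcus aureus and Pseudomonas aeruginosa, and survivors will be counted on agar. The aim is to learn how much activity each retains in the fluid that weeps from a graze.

1. Choose peptone plus low albumin as the load. Relative to equally diluted acute exudate, EN 13727 clean conditions flatter the stronger rinse by roughly 3–5 log10 and show strong killing by the weaker one, which is inactive in exudate. Dirty conditions undersell the stronger rinse, although their protein content resembles exudate's.
2. Prepare sterile broth at pH 7.2 containing, per litre, 15 g casein peptone, 5 g soy peptone and 5 g sodium chloride. Work by weight, since BCA protein assays miss much of the peptone.
3. Suspend the organisms in this broth, because the standard diluent leaves the load too light.
4. Hold one volume with one volume of 3 g/L bovine serum albumin, without erythrocytes, for two minutes at room temperature, so that the load is present before the chlorine.
5. Add eight volumes of rinse. The resulting 2 g/L peptone and 0.3 g/L albumin approximate diluted exudate for the stronger rinse and reproduce the weaker one's failure.
6. Neutralize and count at 1, 5 and 15 minutes to catch slower killing. Rank the rinses on these counts.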